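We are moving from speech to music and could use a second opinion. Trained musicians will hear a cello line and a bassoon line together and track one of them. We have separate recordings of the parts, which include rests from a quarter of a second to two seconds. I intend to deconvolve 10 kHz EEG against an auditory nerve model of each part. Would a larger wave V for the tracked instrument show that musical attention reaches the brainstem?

It would not show that by itself. With competing peaky-speech audiobooks, half-second gaps produce cortical responses that change with attention. Deconvolution blurs them into a slow shift straddling zero lag, where it can masquerade as a brainstem difference. That is good reason to examine your rests.

Start by having every duet heard twice, with the tracked part swapped and the order counterbalanced. Even stories from a single narrator can give unequal responses, so do not assume that two melodies are equivalent.

Next, group the rests in each isolated part by duration and average the unmasked EEG around them. Choose your threshold from the lengths that evoke a response. The 490 ms cutoff for capped speech pauses does not establish that your shorter rests are harmless.

Write zeros into the EEG wherever either instrument has a rest above threshold, without closing the gaps. Deconvolve both parts from that recording and inspect long negative lags. If a shift remains, first try extending the mask over the response to the instrument's re-entry. Hold off interpreting wave V until the two baselines match.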